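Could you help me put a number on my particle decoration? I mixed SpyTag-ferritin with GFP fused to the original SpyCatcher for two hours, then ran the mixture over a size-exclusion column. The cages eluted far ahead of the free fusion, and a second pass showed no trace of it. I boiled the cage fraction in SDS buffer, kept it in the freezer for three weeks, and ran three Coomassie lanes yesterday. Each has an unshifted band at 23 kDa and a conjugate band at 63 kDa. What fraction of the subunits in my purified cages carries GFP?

A conjugate band contains every bond formed before the partners were separated, whenever that happened. Boiling in SDS may not stop SpyCatcher permanently, possibly because some of it refolds, so a stored sample can read too high if it still holds both unreacted partners.

Your sample does not hold both. The column removed the free SpyCatcher fusion before you boiled the cages, and each SpyCatcher left on them has already made its one irreversible bond. The empty tags had nothing to react with in the freezer, so you can quantify yesterday's gel in the usual way.

1. Use an image in which neither band is saturated and both lie within the linear range of the stain.
2. In each lane, integrate the conjugate band and the unshifted band, and subtract the local background. Call these intensities C and U.
3. Divide each intensity by its molecular mass. Coomassie signal roughly follows protein mass, so the raw intensities would give too much weight to the heavier conjugate.
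4. Calculate the coupled fraction as (C/63)/(C/63 + U/23).
5. Average the three lanes and give their spread. They come from one preparation, so this spread reflects only loading and densitometry.
6. Multiply the fraction by 24, the number of subunits in a ferritin cage, if you want the mean number of GFP molecules per particle.

Report the result as the decoration of the purified cages, and describe it as an estimate because proteins differ somewhat in how much dye they bind. You have no need to repeat the reaction or qualify the value on account of the three weeks of storage.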